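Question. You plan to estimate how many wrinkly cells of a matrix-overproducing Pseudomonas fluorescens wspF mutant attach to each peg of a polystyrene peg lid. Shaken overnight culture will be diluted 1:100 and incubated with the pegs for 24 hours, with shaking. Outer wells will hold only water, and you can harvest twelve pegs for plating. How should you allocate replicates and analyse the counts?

Model answer. Evaporation at the plate's edge is the familiar worry, but no samples occupy those wells.

More important is that a taxing alteration passes through growth before it is assessed. Cells with a compensating change can accumulate, and all samples from one culture inherit its history. Even independent cultures can shift in the same direction. Separate deletion clones of a diploid yeast can all carry a similar extra chromosome change, possibly because it lets them survive, so their agreement proves little.

Here the compensated cells would be smooth variants, probably suppressors of matrix production. Twelve pegs from one overnight could give a tight but inflated estimate of wrinkly cells. Separate overnights would reveal variation, but averaging their totals would leave the bias intact.

Replication must therefore include composition. With beads, just one shaken overnight and a 24-hour assay can give 20–40% smooth colonies, so attachment cannot be trusted to purify the population. The fraction on pegs needs measuring. Start four cultures from separate wrinkly colonies and assign three pegs to each. Disperse and plate every inoculum and every harvest, scoring both forms. Average pegs within cultures and treat the sample size as four. Report total counts, wrinkly counts, and each culture's smooth fraction in the inoculum and on the pegs.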